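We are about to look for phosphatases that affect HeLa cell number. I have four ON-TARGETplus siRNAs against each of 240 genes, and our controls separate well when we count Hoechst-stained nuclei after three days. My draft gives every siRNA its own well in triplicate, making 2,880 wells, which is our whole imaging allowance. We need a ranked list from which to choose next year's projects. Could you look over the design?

You can expect a comparable ranking from 480 wells by screening pools in duplicate. Separating the four siRNAs quadruples each run and may buy no extra reproducibility. A third run also adds little, because the largest error is each sequence's own off-target effect, which recurs every time.

1. Put all four siRNAs for a gene into one well at 5 nM each.
2. Perform two independent transfections and confirm that they agree.
3. Calculate y = log2(count + 1), then z = (y − median)/(1.4826 × median absolute deviation), using each plate's library wells. This assumes most phosphatases barely affect cell number.
4. Order the genes by their mean z.
5. Use the freed wells for fresh sequences against the leaders. Even a hit that repeats perfectly can be off-target.

Support for pooling is narrow, and not every lab agrees. Before committing, run some genes in both layouts with equal replication and correlate each set of scores with averaged siRNAs from a second vendor. Return to separate wells only if they clearly do better.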